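Dear student,

A yeast survival screen is meant to find deletions that protect resting cells from death in glucose without other nutrients. The customary dose is about ten times what full killing takes, and some protective deletions look useless there, possibly because the excess bypasses individual pathways. Driving a response far beyond its maximum can conceal what contributes to it. Now consider your plan.

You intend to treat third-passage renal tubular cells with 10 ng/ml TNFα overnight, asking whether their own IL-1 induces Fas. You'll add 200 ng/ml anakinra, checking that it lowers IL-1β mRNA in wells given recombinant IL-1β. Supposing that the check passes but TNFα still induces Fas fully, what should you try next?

Your input may also exceed what the outcome requires. Secreted IL-1 corresponds to glucose, anakinra to the deletion, and Fas to death. Tens of picograms per milliliter nearly maximize Fas, so whatever escapes blockade could sustain it, and you might abandon a real mediator. Unlike the yeast worker, you can't simply pipette less, because the cells make the ligand. You must work on the blockade.

Two genes under one receptor can saturate so far apart that one falls tenfold while the other holds. So dilute recombinant IL-1β until Fas reaches baseline, below 1 pg/ml if necessary. Pick a fully inducing dose that covers plausible secretion, and look for a nontoxic anakinra concentration that brings Fas back near baseline. Success isn't assured, but only with that control working alongside TNFα should you read unchanged Fas as independence.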